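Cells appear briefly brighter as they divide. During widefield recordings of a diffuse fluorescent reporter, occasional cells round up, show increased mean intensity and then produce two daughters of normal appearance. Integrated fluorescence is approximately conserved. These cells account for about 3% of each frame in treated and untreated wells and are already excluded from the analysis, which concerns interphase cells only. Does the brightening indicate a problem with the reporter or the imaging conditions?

No, this is what normal mitosis looks like in widefield. As a cell rounds up, the same amount of reporter occupies a smaller, thicker footprint, so each pixel collects more light and the mean intensity rises. The conserved integrated fluorescence is just what that predicts.

The normal-looking daughters are reassuring, and about 3% is an ordinary mitotic fraction for proliferating cultures. Since it is the same in treated and untreated wells, and you already exclude these cells, you can carry on with your current imaging and analysis.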